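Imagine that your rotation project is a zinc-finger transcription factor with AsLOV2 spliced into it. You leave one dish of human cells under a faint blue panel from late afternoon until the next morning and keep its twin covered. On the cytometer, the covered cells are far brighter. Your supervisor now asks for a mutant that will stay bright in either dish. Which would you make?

That fluorescence builds up over many hours, giving leftover signaling time to show. So although convention says C450V, be prepared for it to switch around twentyfold in a strong system. The "lit" mutant I532E/A536E can do likewise. Start with Q513L, in phototropin numbering, which disrupts transmission from the flavin.

Because labs report mixed outcomes, test it overnight beside the parent and the factor without AsLOV2. Subtract autofluorescence, then divide dark by light. You want roughly one, with brightness matching the covered parent, since dead proteins ignore light too.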